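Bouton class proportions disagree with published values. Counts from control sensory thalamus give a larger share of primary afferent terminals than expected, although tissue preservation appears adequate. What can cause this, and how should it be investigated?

The likeliest cause is a difference in counting method. Primary afferent terminals are large, appear in more sections and make several synapses each, so their shares of profiles, boutons and synapses are different quantities. First check that your unit and denominator match the published ones, then work through these possibilities.

1. Size bias inflates counts from single sections. Recount a subset with a physical disector or in serial images, counting each object once. If the share falls towards the published value, adopt that method.

2. Sampling may favour afferent clusters. These terminals concentrate on proximal dendrites and in glomeruli, which attract the eye when fields are chosen manually. Plot the proportion by field and location. If a few fields drive the excess, sample more widely on a grid with a random start.

3. Small terminals may be missing from the denominator. Coarse pixels, size filters and weak contrast preferentially lose small corticothalamic boutons. Annotate several fields exhaustively at 2 to 4 nm per pixel, and relax any filter that excludes them.

4. Other large terminals may be misclassified. Inhibitory terminals and, in some nuclei, layer 5 cortical terminals can pass a size criterion. Have a second observer score about 100 boutons blind, using vesicle shape, synaptic symmetry and, for retinal terminals, pale mitochondria. In the lateral geniculate, interneuron dendritic terminals (F2 boutons) can also have pale mitochondria. This may not hold in every preparation, so follow the pale boutons through serial sections and reclassify any that receive a synapse or arise from a dendrite.

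5. The reference may describe different biology. Species, age and subdivision all matter. For example, rodent ventrobasal thalamus has very few interneurons, which changes the denominator relative to cat or primate.

The quickest discriminator is absolute density for each class, compared with a study using the same method. Normal afferent density with too few small terminals suggests missed detections. Excess afferents with a matching deficit in another class suggests misclassification, while an excess alone points towards sampling.

If the difference survives unbiased recounting across several animals, confirm identity with anterograde tracing or VGLUT2 labelling, remembering that VGLUT2 also marks other subcortical inputs. A confirmed difference should be reported as found.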